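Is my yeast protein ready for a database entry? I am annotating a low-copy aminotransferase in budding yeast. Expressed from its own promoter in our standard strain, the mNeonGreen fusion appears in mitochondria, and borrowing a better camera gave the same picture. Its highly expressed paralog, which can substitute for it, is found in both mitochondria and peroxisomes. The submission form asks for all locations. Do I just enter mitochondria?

First put that same fusion into a verified deletion of the paralog and image it beside wild type, with a peroxisome marker and identical settings. A plentiful, redundant partner can leave one pool of a rare protein invisible, even to a better camera. Also try a strong promoter in wild type. Peroxisomal signal in both supports a second destination, though overexpression by itself can misdirect proteins. Enter each location with its strain and promoter. This effect has little documentation and may not extend to yeast, so check wild-type peroxisome proteomics too.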